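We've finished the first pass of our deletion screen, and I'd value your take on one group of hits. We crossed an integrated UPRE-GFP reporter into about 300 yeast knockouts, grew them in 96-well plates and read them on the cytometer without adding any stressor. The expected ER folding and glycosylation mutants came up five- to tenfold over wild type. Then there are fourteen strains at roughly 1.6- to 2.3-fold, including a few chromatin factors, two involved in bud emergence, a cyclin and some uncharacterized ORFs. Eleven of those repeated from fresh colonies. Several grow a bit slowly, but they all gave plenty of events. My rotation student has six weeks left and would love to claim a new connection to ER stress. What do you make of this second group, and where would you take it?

I suspect much of the second group reflects larger cells. Cyclin, bud emergence and chromatin mutants are often big or slow growing, and either can raise stable GFP per cell about twofold without ER stress. That would repeat from fresh colonies too. A few could be real, since polarity and cell wall defects can engage the UPR, and six weeks is enough to find out.

1. Start with the existing files. Gate singlets, plot GFP against forward scatter and compare each mutant with wild type at matched size. Look at the cells too, as budding mutants often clump.
2. In weeks one and two, test the eleven for HAC1 splicing by RT-qPCR, which is independent of both size and the reporter. Use three log-phase cultures each, with a strong hit and wild type given 2 mM DTT for an hour as positives. Add a low DTT dose to show that you can detect weak activation, and measure KAR2 mRNA alongside.
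3. In parallel, introduce a constitutive red reporter and remeasure green to red ratios. A reporter with a mutated UPRE is especially useful for the chromatin mutants, which may simply derepress the core promoter.
4. In weeks three and four, delete IRE1 or HAC1 in the best two or three. A real UPR signal should lose its excess over the matching ire1 or hac1 single mutant. A very sick double mutant is also encouraging, as it suggests reliance on the UPR.
5. Use the remaining time to complement or remake those deletions and test tunicamycin sensitivity at about 0.25 to 1 µg/mL.

Before ordering primers, look up the uncharacterized ORFs in SGD, since a deletion may disrupt a neighbouring ER gene. Also compare your list with Jonikas and colleagues' 2009 genome-wide UPR reporter screen.

I'd claim a new connection only with increased splicing, Ire1 dependence and complementation. Framing the project as finding which of the eleven are real gives your student a finished story either way.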